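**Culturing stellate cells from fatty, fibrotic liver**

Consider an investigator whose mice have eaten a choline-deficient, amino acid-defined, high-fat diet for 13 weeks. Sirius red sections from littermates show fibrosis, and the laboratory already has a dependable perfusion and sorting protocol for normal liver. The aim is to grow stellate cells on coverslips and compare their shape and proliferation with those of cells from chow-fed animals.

Aseptic technique only excludes outside organisms. These livers probably harbor gut bacteria already, so their cultures can be consistently contaminated while chow cultures stay clean. Digestion, wash, gradient, staining and sorting buffers therefore all require penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL). Treat controls alike, retain antibiotics during culture and watch daily for growth, since suppression may be incomplete.

Fibrosis also does not always mean droplet loss. Expect fragile, droplet-rich cells with green autofluorescence. They are probably stellate cells, although desmin and macrophage markers should be checked.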